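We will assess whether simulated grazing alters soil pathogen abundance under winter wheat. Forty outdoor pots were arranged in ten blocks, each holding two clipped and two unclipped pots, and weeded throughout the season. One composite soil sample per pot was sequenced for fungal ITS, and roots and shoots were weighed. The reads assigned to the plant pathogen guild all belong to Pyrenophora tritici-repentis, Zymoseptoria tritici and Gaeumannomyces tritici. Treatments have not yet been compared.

The natural first move is to sum the pathogen reads and compare their share between treatments, and that is appropriate here. It goes wrong when much of the sum comes from a fungus living on some other plant, such as a parasite of the moss that persists in weeded pots. In that case, the models must be repeated without that fungus before any mechanism is proposed. Our guild consists of the agents of tan spot, Septoria tritici blotch and take-all. All three are wheat pathogens, so we will analyse the total as it stands.

1. We will inspect sequencing depth and extraction blanks, and remove failed libraries before looking at treatment labels.

2. We will calculate each pot's pathogen share as the reads of the three species divided by all fungal reads. The pot is the experimental unit.

3. We will fit a beta-binomial model to pathogen and remaining read counts, with clipping as a fixed effect and block as a random effect. This allows for more variation among pots than read sampling alone would produce.

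4. We will check simulated residuals and report both treatment means and their difference, with 95% confidence intervals.

5. As secondary analyses, we will fit a negative binomial model for each species, using log fungal read depth as an offset and controlling the false discovery rate. If one species supplies most of the response, it will stay in the total, because it attacks the crop under study.

6. We will interpret a clipping effect as a shift in the relative abundance of wheat pathogens in soil. Read shares do not measure absolute inoculum or disease severity, and the report will say so.

If a clear effect emerges, we will use the biomass data to design a follow-up that tests tissue supply against induced defence.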